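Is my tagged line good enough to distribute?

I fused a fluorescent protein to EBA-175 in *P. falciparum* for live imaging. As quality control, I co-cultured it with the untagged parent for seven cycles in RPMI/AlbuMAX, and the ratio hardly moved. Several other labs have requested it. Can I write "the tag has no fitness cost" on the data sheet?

The cost of impairing an invasion ligand can depend on the supplement, being barely detectable in AlbuMAX but large in human serum. That may or may not apply to your tag, so check. Adapt both lines separately for two cycles to 0.5% AlbuMAX II and to 10% compatible, non-immune serum. Run replicate 1:1 competitions in both media together, on the same red cells, measuring the tagged fraction p each cycle. Compare the slopes of ln[p/(1−p)] against cycle. Until then, write "no cost detected in AlbuMAX."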